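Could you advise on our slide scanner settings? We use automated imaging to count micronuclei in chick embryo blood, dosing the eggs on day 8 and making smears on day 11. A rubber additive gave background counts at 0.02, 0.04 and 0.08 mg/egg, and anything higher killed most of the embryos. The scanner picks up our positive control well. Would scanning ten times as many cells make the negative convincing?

More cells cannot reveal damage that the dose was too low to cause. When day-8 toxicity caps dosing below 1 mg/egg, a negative may be false. Apply the additive once on day 9, when embryos may tolerate about two to ten times more, and keep day-11 sampling. Above all, redo range-finding, going beyond 0.8 mg/egg if soluble. Then scan at least three doses, plus controls, up to the highest leaving 40% viable. Daily dosing offers no established detection benefit. Experience with day 9 is limited, so check that tolerance actually rises.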